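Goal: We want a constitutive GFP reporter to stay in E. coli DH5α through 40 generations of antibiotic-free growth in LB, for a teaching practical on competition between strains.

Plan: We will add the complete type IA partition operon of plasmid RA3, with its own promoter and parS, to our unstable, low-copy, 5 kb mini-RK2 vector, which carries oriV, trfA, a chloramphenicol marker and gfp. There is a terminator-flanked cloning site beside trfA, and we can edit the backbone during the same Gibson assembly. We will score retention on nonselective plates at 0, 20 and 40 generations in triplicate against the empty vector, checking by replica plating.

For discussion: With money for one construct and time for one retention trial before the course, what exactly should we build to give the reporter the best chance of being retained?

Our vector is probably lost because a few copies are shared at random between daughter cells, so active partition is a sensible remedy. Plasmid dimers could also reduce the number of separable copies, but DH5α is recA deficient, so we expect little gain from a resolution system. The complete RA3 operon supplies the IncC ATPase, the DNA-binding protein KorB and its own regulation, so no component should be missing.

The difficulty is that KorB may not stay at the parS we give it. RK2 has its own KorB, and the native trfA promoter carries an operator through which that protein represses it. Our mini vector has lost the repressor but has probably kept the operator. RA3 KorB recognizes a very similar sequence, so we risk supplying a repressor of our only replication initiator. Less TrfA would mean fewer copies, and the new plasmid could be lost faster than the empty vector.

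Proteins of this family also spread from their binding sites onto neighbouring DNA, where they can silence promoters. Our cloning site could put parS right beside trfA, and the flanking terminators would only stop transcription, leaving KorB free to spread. Is anywhere on this plasmid out of reach? Spreading can cover kilobases, and our backbone is only five, so relocating parS could still silence replication or the reporter. Confining KorB looks safer. A repressor clamped on either side of the cassette should act as a physical obstacle, and LacI offers very tight binding to a short sequence. It would have to occupy those sites nearly all the time, which calls for more repressor than we can assume the host provides.

Our one construct will therefore carry lacIq on the backbone and a strong lac operator at each end of the complete RA3 cassette, including its promoter and parS. We will leave oriV, trfA, the chloramphenicol marker and gfp outside that pair. If the sequence shows a KorB operator at trfA, a few substitutions that spare the promoter elements can deal with direct binding in the same assembly. Some spreading may still get through, but this addresses it without guessing its range. We will run the retention trial as planned, in medium without lac inducers.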